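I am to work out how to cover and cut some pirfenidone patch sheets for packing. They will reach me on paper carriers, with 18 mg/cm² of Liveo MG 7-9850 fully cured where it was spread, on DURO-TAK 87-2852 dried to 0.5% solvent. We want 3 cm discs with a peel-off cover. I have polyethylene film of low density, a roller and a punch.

Whatever I lay on set gel will be weakly held, and weak attachments can give way in use. Antibody fragments held on a sensor chip by one tag can apparently slip off during binding, distorting the readings. In patches, the danger is silicone cured apart and then laminated to acrylic, which can detach on removal.

But that requires the pressed join to be one that must last. My silicone will have cured on dry acrylic, well above the borderline 10 mg/cm². The only pressed join will be with the cover, which is supposed to release. Ordinary lamination is therefore right. I will roll the polyethylene onto the cured face, punch the discs and pack them.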